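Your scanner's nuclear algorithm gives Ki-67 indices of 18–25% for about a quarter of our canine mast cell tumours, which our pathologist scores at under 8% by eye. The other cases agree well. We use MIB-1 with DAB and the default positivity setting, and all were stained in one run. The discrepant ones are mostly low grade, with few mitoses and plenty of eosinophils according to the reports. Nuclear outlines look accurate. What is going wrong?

My best bet is that the algorithm is counting eosinophils. They often stain weakly and nonspecifically, and their peroxidase can survive routine blocking and turn DAB brown. The default setting scores them positive, while your pathologist ignores them.

Open the overlay on three discrepant cases at 40x beside the H&E, and see which of these fits:

- Pale brown lobed nuclei or granular brown cytoplasm around them indicate granulocytes. Test for peroxidase with a section given DAB but no primary or detection reagent. If it stains, block with fresh 3% hydrogen peroxide for 15 to 20 minutes.
- Brown granules in the mast cells suggest nonspecific reagent binding, which would also favour well granulated, low grade tumours. Run a no-primary control with full detection, and try stronger protein blocking and higher salt washes.
- Faintly tinted tumour nuclei mean the default threshold is too low. Raise it to match your pathologist's calls.

You can probably rescue the existing scans by grading nuclei by intensity, setting the strong limit on inflamed slides so that granulocytes fall below it. Report strong nuclei per mm² of tumour, since dividing by area alone keeps the false positives. Keep percent positive too, because this omits paler proliferating cells. Manual cutoffs won't transfer, and confirming that strong nuclei are tumour cells needs KIT double labelling.

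Alternatively, train a classifier to exclude eosinophils, from the denominator too, and reject cells whose cytoplasm is browner than the nucleus. Validate either approach on about ten cases, including some that already agreed, using the same fields as the pathologist.

If the background persists, switch to alkaline phosphatase detection with a red chromogen. Report the manual scores meanwhile, and flag automated scores from markedly inflamed tumours as unreliable, since they could change the prognosis given.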